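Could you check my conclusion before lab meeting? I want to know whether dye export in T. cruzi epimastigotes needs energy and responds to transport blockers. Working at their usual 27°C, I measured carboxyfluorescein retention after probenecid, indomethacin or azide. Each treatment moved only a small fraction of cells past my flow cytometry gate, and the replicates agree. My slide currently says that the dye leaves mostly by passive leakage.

That slide may mistake slow pumping for leakage. At growth temperature, controls probably clear too little dye for inhibition to stand out, whereas 37°C can enlarge the shift severalfold.

Run 37°C and 27°C side by side, allowing 30 minutes each for loading and efflux. Keep 7.5 mM probenecid or 600 µM indomethacin present during both. Separately, pretreat for an hour with 40 mM azide, using glucose-free PBS throughout, controls included. Score the percentage above each matched control's 95th percentile, minus that control's percentage. Confirm comparable loading and survival at 37°C before rewriting the slide.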